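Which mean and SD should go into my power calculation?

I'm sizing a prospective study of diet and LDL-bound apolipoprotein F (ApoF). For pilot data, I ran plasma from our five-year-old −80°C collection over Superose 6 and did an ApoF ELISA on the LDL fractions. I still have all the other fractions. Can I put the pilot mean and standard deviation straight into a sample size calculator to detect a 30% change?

**Best answer:** Not yet, because your mean will be far too low. Years of freezing move most LDL-bound ApoF into a separate peak around 96 kDa.

Assay your remaining fractions through to beyond albumin, locating that peak with size standards. For each sample, **add its ApoF amount to the LDL peak's**, then divide by the plasma volume loaded. Leave out the 470 kDa HDL-associated peak, which seems unaffected. Use those values for your mean and SD.

Exact individual recovery is unproven, so check both estimates against some fresh samples before fixing enrollment.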